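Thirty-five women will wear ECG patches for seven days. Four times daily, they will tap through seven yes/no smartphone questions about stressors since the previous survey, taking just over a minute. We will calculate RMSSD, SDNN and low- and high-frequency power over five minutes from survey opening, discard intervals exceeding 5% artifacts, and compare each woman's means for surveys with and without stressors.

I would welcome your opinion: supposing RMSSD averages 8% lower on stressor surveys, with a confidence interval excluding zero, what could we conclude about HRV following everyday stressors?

If this result misled me despite clean recordings, where would I look? My first thought is that the window includes answering the survey. Reading, tapping and recalling an unpleasant event could alter breathing and heart rate without creating artifacts.

But both kinds of survey involve the same seven questions, so the general effect of answering should largely cancel. Only an extra response to answering yes remains, and answering occupies about a quarter of the window. To lower overall RMSSD by 8% from that portion alone, it would need to fall there by roughly 40%. That seems implausible for a few taps, even allowing for some carryover. Recalculating from survey completion would be an easy check, and I would expect a similar result.

I also wonder whether stressor reports come at more active times of day. That could contribute to the difference, and it limits any claim about cause, although the observed association would still be real.

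I would conclude that these women's RMSSD is modestly lower, by about 8%, when they report a recent stressor, consistent with reduced vagal modulation. That describes the period around reporting, without establishing the immediate response to the event or that stress alone caused it.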